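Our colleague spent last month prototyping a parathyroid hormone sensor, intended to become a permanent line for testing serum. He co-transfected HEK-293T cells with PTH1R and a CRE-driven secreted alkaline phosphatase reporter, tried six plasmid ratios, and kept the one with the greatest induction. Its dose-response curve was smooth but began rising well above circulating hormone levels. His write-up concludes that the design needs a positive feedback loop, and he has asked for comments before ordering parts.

That conclusion could condemn a sensor that is already sensitive enough. An EC50 from transient co-transfection can exceed the stable value by more than two orders of magnitude. Trying six ratios does not exclude this, because each still delivers very unequal plasmid loads to individual cells.

He should stably integrate PTH1R, select for roughly ten days, and repeat the curve in the surviving pool, with the reporter transfected and transient cells alongside. The gain is not established for every receptor, so the pool's measured EC50 should guide whether he orders parts.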